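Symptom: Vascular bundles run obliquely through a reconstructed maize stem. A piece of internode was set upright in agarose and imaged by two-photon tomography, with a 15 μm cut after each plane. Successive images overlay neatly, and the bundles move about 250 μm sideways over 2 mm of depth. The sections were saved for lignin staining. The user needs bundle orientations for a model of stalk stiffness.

Possible cause: The planes may have drifted. Neighbours can agree within 20 μm while small shifts add up to a few hundred microns, often along one axis. That could account for this entire 7° lean. Stage coordinates miss movement of the block itself, and registering on the bundles would erase real obliquity along with the drift.

Remedy: Use spheres as a reference, since their cross-sections share one lateral centre at every depth. If this block has no independent reference, prepare another.

1. Mix fluorescent agarose beads about 90 μm across into the medium around the stem, so that each spans several cuts. They must also be visible in the stained sections. Aim for a few hundred per plane, with at least 20 for affine registration.
2. Segment the beads in every stitched plane, for example with a U-Net and watershed. Fit radially symmetric profiles for centre, uncertainty σ and radius. Discard poor fits and implausible sizes.
3. Pair beads in consecutive planes by nearest neighbour, keeping those present in at least two physical sections.
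4. For bead b in planes i and j, write r = (x_bi − x_bj) − (d_i − d_j). Find all plane offsets d together by minimising Σr²/(σ_bi² + σ_bj²), with one offset fixed at zero. Repeat for y.
5. Subtract the offsets. A bundle's tilt in the y–z plane is arctan[(Δy − Δd_y)/Δz].
6. Identify saved sections by their bead patterns, watching for flips and swaps. Align them coarsely, then fit affine transforms from their bead centres to the corrected volume.

Verification: Beads withheld from the fit should show no systematic lean. Plot the offsets and their uncertainties against depth, and compare the trend with the blade direction. The quoted drift comes from one instrument, and blade pressure is only its probable cause, so measure your own.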